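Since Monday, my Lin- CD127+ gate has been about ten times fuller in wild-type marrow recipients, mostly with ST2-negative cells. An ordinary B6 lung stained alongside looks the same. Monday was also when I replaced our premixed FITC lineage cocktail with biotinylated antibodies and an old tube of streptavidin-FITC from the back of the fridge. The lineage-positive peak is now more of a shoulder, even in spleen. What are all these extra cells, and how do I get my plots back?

They are most likely T cells, which are CD127+ and largely ST2-negative, leaking into the gate because your lineage stain is too dim. The B6 lung and spleen point to staining, and the old streptavidin-FITC is the prime suspect. Next come an incomplete or undertitrated cocktail, and leftover biotin blocking the streptavidin.

1. Stain B6 spleen with your biotin cocktail, then split it between old and known-good streptavidin, with the premix alongside if any remains. If good streptavidin restores the peak, discard the old tube.
2. Add TCRβ in a spare channel to a lung sample to confirm what the extra cells are.
3. If both streptavidins look dim, compare your antibody list with the premix and titrate each antibody, starting with CD3. Including CD5, TCRβ and TCRγδ makes T cell exclusion more reliable.
4. Wash twice after the biotinylated antibodies, then stain separately with titrated streptavidin for 15 to 20 minutes at 4°C. Use PBS with BSA, since RPMI contains free biotin.

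If a harvest is imminent, go back to the FITC premix.

For the data collected since Monday, you may recover ILC2 numbers by gating on ST2+ cells, with CD25 or GATA3 if included, though Th2 cells and ST2+ Tregs can contaminate that gate. Don't use the total ILC or ST2-negative counts from those runs.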